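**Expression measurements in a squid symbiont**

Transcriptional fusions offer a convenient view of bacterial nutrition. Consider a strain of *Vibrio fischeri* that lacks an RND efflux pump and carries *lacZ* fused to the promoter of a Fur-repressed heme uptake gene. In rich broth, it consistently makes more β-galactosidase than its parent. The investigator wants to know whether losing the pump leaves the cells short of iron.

A Fur-repressed promoter can also answer to other regulators. In LB-grown *V. cholerae* efflux mutants, the envelope stress regulator CpxR raises *hutA* while other Fur targets stay unchanged. Adding iron cannot identify the cause because, like removing siderophore synthesis, it also silences Cpx.

For *V. fischeri*, first establish what controls your promoter. Measure mutant-to-parent ratios for several Fur targets from separate operons, with and without *cpxR*. A shared rise that survives the deletion supports iron shortage. A lone rise that disappears indicates Cpx activation.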